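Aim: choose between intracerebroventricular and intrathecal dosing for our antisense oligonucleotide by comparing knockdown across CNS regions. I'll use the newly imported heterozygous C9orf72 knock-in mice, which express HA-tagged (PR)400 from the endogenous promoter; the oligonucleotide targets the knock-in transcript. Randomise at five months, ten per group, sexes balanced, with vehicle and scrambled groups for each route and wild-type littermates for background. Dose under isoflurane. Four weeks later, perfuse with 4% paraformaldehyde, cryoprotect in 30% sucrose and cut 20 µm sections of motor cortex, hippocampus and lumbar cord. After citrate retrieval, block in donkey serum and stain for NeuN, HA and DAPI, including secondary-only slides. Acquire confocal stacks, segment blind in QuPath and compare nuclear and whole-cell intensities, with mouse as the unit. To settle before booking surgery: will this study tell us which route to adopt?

The oligonucleotide acts on RNA, but your measurement is antibody access to an HA tag on poly(PR). A route difference will only show if that signal starts well above background and falls when the transcript does. Neither is established by what you describe for this newly imported line.

Starting signal is the first concern. One allele driven by the endogenous promoter may produce little protein, and arginine-rich poly(PR) associates with nucleic acids and dense nuclear structures where fixation can mask the tag. Citrate retrieval may help, but detection could still differ between cortex, hippocampus and cord. If untreated lumbar cord looks like wild type, you cannot measure knockdown precisely where intrathecal dosing should do best. Your wild-type sections would reveal this, but only after all the surgery.

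Persistence is the second concern. Protein accumulated over five months may clear slowly, so four weeks of excellent transcript knockdown could leave staining almost unchanged. Both routes would then look ineffective, or regional differences in turnover could be mistaken for differences in delivery.

Other risks are adequately covered. Lipofuscin and nonspecific HA staining will appear in wild-type littermates, and secondary-only slides will reveal binding to endogenous mouse IgG. Route-matched vehicle and scrambled groups address surgical injury and general oligonucleotide effects. NeuN is an imperfect cell outline, but that limitation applies to both routes, and measuring nuclei separately reduces dilution of a nuclear signal.

I would hold the booking briefly, because I see a real, though uncertain, risk of an uninformative comparison. First, run your exact staining protocol on a few untreated knock-in and wild-type mice of about the endpoint age, confirming enough separation in all three regions to detect a halving. Second, make knock-in transcript the deciding readout, using in situ hybridisation on adjacent fixed sections with an allele-specific probe checked in that same pilot, and keep HA as supporting evidence. With those in place, I am fairly confident the study can choose your route.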